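Nail down one part of a model wrongly, and the parts that can still move will move to cover for it.

Virologists estimate how many genomes start replicating in a plant cell from how often two coloured reporters appear together. Assume that the colours contribute equally when they don't, and the shortage of two-coloured cells gets blamed on too few founders.

In brain perfusion imaging, the usual model sets the signal from cerebrospinal fluid to zero. Labelled water does reach that fluid, so its signal is credited to nearby grey matter, and blood flow comes out high. In both cases, an untested input corrupts the very number that people want.

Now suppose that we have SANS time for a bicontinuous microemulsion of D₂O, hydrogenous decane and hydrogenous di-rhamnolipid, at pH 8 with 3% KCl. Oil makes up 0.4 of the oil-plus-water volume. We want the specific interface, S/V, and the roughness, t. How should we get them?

You will reach for the diffuse-interface Porod law, which fixes the profile as one smeared step. That is our equal-shares assumption. The hydrated sugar heads are probably our neglected fluid, scattering where the model expects nothing. Their extra intensity weakens the apparent damping, so t falls and S/V rises.

Those other fields can estimate the missing piece. Our explanation is untested, so we check and qualify instead.

Fit the peak by Teubner–Strey for the period d. Pin down the background independently, subtract it, and plot q⁴exp(q²t²)I. You want a plateau. Salt reduces this surfactant's shoulder, but traces can remain, and without salt there may be no valid region. Next calculate (d/2)(S/V)/0.24, where 0.24 is 0.4 times 0.6. Geometry gives 6–7, but expect a higher value, roughly 8–11, suggesting an inflated area. If you have a plateau, report both values as apparent. If you don't, withhold them and give the period and correlation length.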